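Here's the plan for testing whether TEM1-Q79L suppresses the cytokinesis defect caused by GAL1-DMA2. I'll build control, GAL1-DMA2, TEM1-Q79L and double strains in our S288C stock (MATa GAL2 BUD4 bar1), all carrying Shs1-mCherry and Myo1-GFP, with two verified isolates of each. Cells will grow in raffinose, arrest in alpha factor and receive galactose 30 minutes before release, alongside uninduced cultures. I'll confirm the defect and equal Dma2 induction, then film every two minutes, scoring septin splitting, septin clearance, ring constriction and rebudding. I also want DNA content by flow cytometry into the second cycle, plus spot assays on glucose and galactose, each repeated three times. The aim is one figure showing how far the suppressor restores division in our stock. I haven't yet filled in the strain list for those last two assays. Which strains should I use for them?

The movies, DNA profiles and spots will sit in one figure as measures of the same rescue, so the main issue is whether anything forces you to change strains between them.

The obvious argument for untagged strains is that tags on a septin and on myosin can subtly affect the neck, and might make cells more sensitive to excess Dma2. But all four genotypes carry both tags, and your control and uninduced cultures will show whether those cells otherwise divide normally. You are also confirming the defect and equal induction in that very background. If the tags do shift the severity, switching to untagged strains for two assays would make things harder to interpret. Good rescue of constriction alongside poor rescue of growth could then reflect either real biology or the change of strain.

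Fluorescence interfering with the DNA stain is not a serious concern either. Myo1-GFP and Shs1-mCherry are modest signals, and the usual ethanol fixation and protease treatment should leave them negligible beside stained DNA. They have no bearing on reading a spot plate. Your stock also suits both assays, since GAL2 supports galactose uptake, MATa bar1 gives a tight arrest, and functional BUD4 avoids a background weakness in the septin double ring. Two verified isolates of each genotype already guard against a stray mutation passing for suppression.

With matched strains, the readouts should explain one another. Cells that rebud without constricting in the movies should accumulate DNA beyond 2C in the second cycle, and suppression should reduce that population. The spots will then show whether any improvement lasts over many generations.

Use the same four tagged genotypes you are filming, namely control, GAL1-DMA2, TEM1-Q79L and the double, with both isolates of each, for flow cytometry and spots alike. I am confident those eight strains are the right list, and there is nothing more to build.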